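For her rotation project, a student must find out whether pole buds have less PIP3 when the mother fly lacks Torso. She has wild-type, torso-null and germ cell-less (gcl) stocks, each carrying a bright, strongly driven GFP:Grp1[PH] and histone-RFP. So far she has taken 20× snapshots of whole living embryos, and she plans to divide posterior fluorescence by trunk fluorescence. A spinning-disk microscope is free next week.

**1. Will her planned ratio answer the question?**

No. The sensor can stay concentrated at both poles without Torso, and its territory may grow, so mutants could score as high as wild type or higher despite having less PIP3 in their buds. It may bind other lipids when PIP3 is scarce, but this is untested. Membrane folds or Torso-independent PIP3 could also contribute.

**2. What should she measure?**

She should measure membrane recruitment bud by bud. After gluing embryos posterior end down, she should use a 60× oil objective to collect 20 µm stacks from the coverslip, at 1 µm spacing, every 30 seconds.

Next she segments buds and nuclei in three dimensions. Cytoplasm is the eroded bud minus its nucleus. Membrane is the dilated bud minus the eroded bud, with radii that cover the visible rim, keeping pixels above 105% of mean perinuclear cytoplasm. Using raw intensities, she divides mean membrane by mean cytoplasm and averages the buds to get one value per embryo per frame.

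**3. When should she compare genotypes, and how can she check the answer?**

She should align movies on cycle 10 metaphase, plot the whole course from 300 seconds beforehand, and commit in advance to a Mann–Whitney test on embryos at metaphase. GCL already degrades Torso in normal buds, so there is little signal to lose, and a gap at metaphase may be undetectable 150 seconds earlier.

Her gcl mutants provide a high-PIP3 control. The baseline must be true wild type, since gcl heterozygotes have raised ratios. She should process a general membrane marker identically, because a matching change would suggest geometry, and vary the 105% cutoff, which can inflate weak ratios. The readout remains relative and the evidence for its timing is thin, so repeating with weaker expression or another sensor is worthwhile.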